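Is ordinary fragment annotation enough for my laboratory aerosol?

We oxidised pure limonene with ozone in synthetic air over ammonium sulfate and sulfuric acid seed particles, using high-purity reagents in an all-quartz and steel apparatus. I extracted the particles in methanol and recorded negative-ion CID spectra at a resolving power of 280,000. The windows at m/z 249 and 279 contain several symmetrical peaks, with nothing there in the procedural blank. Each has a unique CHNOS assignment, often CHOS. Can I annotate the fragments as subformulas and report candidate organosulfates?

Yes, that is appropriate for this experiment. The deciding question is whether your sample could contain elements that your search omitted.

With outdoor aerosol or soil water, it could. Your peaks are around 1 mDa wide, enough for an ion bearing P, Cl or F to sit unnoticed under a CHOS assignment. For those samples, you would compare measured precursor-to-fragment differences with a loss list covering the extra elements, because subformula annotation silently rejects the conflicting evidence.

Your particles, though, were made from limonene, ozone, air and sulfate seeds. Those provide only C, H, N, O and S, and your blank gives no sign that handling added anything at these masses. There is no reason to expand the search.

Go ahead and calibrate, assign the products within each precursor's atom counts, and look for the usual sulfate evidence, such as HSO₄⁻ near m/z 96.960 or loss of SO₃. Keep the word "candidate" in your report. Isomers share a formula, and when several sulfur precursors are isolated together, a common fragment cannot tell you which one produced it.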